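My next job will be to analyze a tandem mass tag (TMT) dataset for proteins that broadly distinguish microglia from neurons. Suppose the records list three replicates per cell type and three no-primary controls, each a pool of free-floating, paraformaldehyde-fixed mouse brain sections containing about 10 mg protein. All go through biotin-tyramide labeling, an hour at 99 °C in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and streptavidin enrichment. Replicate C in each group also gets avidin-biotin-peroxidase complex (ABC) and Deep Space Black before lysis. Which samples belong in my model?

The usual move would be to drop every replicate C on the assumption that avidin and chromogen spoil streptavidin capture. That would take me from three replicates to two over interference I had only presumed. With this tissue, input and lysis, I should expect stained sections to give relative abundances similar to unstained ones. My starting model therefore contains all nine samples. There is little evidence behind that expectation so far, so I'll confirm it in these data.

First, I'll add staining status to the sample table and match each replicate to its own TMT channel. Each group has one stained replicate, including the no-primary control, so staining is not confounded with cell type.

Second, I'll read the bench records to see that stained and unstained samples have equal capture inputs and the same handling. I'm looking for about 9 mg protein on 340 µL streptavidin-sepharose, in 2% SDS, for two hours at room temperature.

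Third, I'll look at protein yields, any recorded peptide amounts and total channel intensities before normalizing, since scaling would erase an overall loss. I'll compare within groups, as the controls ought to contain less captured material anyway.

Fourth, I'll plot the log abundances of C against A and against B in each group. The plot of A against B gives me a yardstick for ordinary scatter. Simply seeing C cluster with the right cell type isn't enough, because the difference between microglia and neurons will dominate the clustering.

Fifth, I'll subtract the mean of A and B from C for each protein and see whether the same proteins move in the same direction across groups. A consistent loss or shift beyond replicate scatter would be a reason to use the unstained samples and have only spares stained in future.

When the stained replicates match their partners as expected, I'll fit the comparison with all three replicates in every group.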